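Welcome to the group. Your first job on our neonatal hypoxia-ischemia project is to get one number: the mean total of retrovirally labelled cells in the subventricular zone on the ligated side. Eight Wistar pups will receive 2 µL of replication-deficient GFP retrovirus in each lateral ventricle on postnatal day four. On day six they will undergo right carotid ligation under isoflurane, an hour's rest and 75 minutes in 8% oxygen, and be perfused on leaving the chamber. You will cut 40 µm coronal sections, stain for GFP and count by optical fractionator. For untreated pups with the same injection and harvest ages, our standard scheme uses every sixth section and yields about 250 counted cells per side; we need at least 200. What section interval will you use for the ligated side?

The tempting move is to sample more densely, because hypoxia-ischemia can kill subventricular zone cells and a loss of more than 20% would take us from 250 to below 200. But these pups are perfused only about two and a quarter hours after ligation. Death and clearance of these cells mostly unfold over many hours to days, so even those already injured should generally still be there to count.

Could the labelling differ? The retrovirus marks dividing cells, and hypoxia can suppress division, but you inject two days earlier. Integration and nearly all the subsequent expansion will have happened as in untreated pups. Two hours or so of altered division or migration should barely move the total. Any injury from the injection is already included in your figure of 250.

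Isoflurane can itself promote apoptosis in the neonatal brain, but a brief surgical exposure so close to harvest leaves little time for cells to disappear. Low oxygen also slows maturation of the GFP chromophore, but existing protein is long-lived, and we are detecting it by staining anyway. The ligature might impair delivery of fixative to that side, although collateral flow through the circle of Willis should supply it.

That leaves early swelling, which could spread the cells out and lower their density. The fractionator samples a known fraction of the whole structure, however, so with the same grid and thickness fraction, a larger zone gives more sampling sites and about the same number of counted cells. I can't find anything likely to use up our margin, and halving the interval would double the counting for precision you haven't asked for.

I'll use every sixth section, with the usual random start. I expect close to 250 counted cells on the ligated side and am quite confident the standard scheme will be sufficient.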